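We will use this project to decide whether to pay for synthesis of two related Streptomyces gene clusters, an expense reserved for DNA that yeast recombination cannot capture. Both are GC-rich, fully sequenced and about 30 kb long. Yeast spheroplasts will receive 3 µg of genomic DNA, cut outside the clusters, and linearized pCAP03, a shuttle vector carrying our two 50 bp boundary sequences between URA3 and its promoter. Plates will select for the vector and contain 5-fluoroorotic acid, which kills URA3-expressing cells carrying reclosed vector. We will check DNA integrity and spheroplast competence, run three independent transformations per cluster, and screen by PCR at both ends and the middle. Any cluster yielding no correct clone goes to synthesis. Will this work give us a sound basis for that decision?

A correct clone would settle the matter for that cluster, so the weight falls on what an empty result means. GC-rich DNA often lacks sequences that yeast can use as replication origins, but pCAP03 carries its own origin and centromere, and 30 kb is comfortably within range. Broken DNA or poor spheroplasts would also leave you empty-handed, and you are checking both.

Could background bury a real capture? Reclosed vector should mostly die on 5-fluoroorotic acid. Some colonies will escape through damage to URA3, but PCR will reject them, so they mainly add screening work. Requiring both ends and the middle also makes a partial clone unlikely to pass.

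The boundary sequences are harder to dismiss. Each capture needs recombination at both ends, and each end has just 50 bp with which to find its partner. That can work, but efficiency varies with the sequence, and GC-rich stretches are prone to secondary structure and short repeats. Because both joins are required, one poor arm can sink the whole capture. Your competence check would still pass, since taking up DNA does not test those arms. All three transformations also use the same pair, so repetition protects you against a bad day while reproducing any design fault. With related clusters, even two failures might share a cause. Arms of about 1 kb offer twenty times as much homology and depend far less on any one short stretch, so they could recover a cluster that your present vector misses.

As written, then, the work can justify skipping synthesis, but a failure would not establish that yeast cannot capture the DNA. I am confident of that gap, though I cannot say whether either cluster will fall into it. Run your planned attempt, and for any cluster that fails, repeat it with roughly 1 kb arms at each boundary, placed outside the URA3 promoter spacer, which tolerates only short inserts. Pay for synthesis if that also yields nothing.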